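A protein biochemist naturally assumes that boiling in detergent ends a reaction. However, SpyCatcher and SpyTag, two partners that bond permanently, can go on joining in stored, boiled samples, possibly because SpyCatcher refolds. A later gel then exaggerates how much had coupled at sampling.

Thawed, unfixed human brain also refuses to stand still. During weeks of warm soaking in the metal salts used to reveal neurons, it digests itself, and fewer cells and spines appear. In each case, collecting the sample fails to stop its chemistry.

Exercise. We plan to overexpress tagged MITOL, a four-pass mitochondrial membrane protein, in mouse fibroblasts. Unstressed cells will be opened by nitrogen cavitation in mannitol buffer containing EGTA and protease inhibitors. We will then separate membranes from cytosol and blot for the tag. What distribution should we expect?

Solution. Opening cells leaves enzymes and their substrates together. Bound MITOL could dwindle like the neurons, while free MITOL builds up like the Spy product. In HeLa homogenates a substantial share can detach, probably through the extracting ATPase p97. In fibroblasts this is only a suspicion, but it would create a false cytosolic pool.

Be prepared for signal in both fractions, since four membrane spans do not guarantee retention. Speed and ice help in the earlier cases, and here there is also a candidate enzyme to block. Lyse matched samples with the p97 inhibitor NMS-873 (10 µM) or vehicle, remove nuclei, and spin at 3,000 × g, then 100,000 × g. The inhibitor's individual effect is unproven, but if p97 is responsible, it should reduce the final supernatant's share.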